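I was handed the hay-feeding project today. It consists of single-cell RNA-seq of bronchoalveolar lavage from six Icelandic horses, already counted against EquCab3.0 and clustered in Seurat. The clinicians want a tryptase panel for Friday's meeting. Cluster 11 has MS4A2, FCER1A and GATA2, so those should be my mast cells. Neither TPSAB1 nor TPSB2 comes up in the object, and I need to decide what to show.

Before I blame dropout, I should look for the counts under another name, since a symbol search cannot find a mislabelled gene. I'll rank cluster 11's markers by fold change and check RET first, because tryptase apparently carries that label in some EquCab3.0 annotation. Releases differ, so I'll translate our RET and align it with human tryptases. High homology, an intact histidine, aspartate and serine triad, and about 275 residues instead of 1,100 would indicate tryptase. If it also tracks MS4A2, my panel will read "tryptase (annotated as RET)".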